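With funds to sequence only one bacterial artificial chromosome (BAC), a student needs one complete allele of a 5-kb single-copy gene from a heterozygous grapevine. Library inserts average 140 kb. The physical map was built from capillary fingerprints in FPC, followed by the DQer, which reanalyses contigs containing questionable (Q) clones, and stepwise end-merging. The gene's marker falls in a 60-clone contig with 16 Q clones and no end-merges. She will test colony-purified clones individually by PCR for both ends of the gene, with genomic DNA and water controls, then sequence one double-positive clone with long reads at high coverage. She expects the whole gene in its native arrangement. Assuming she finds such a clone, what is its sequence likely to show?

Her expectation holds if the chosen clone carries one continuous stretch of grapevine DNA spanning the gene, and if that stretch is assembled correctly.

The most worrying detail is the 16 Q clones out of 60. With no end-merges, a bad join at that stage is excluded, but having run the DQer does not guarantee a correct contig. A Q label means that a clone's bands fit the consensus poorly. In a heterozygous grapevine, that can readily happen when intact clones from two differing haplotypes are placed together, although mixed wells, poor fingerprints or a false join could also contribute.

Would any of those reach her sequence? She uses the map only to find candidates, then tests each directly, so a misplaced clone that contains the gene is still useful. Colony purification deals with mixed wells, and the controls check for failed PCR and reagent contamination. Even if the contig mixes haplotypes, an ordinary BAC insert is a single fragment of one chromosome, so it carries only one allele.

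That leaves whether two positive ends imply an intact middle. Because the gene is single-copy, the products should not come from separate paralogues. An insert ending within the gene would fail one PCR. A chimeric clone would pass with a broken gene only if it happened to join two fragments from this same small locus, which is very unlikely. An internal rearrangement is possible, but BACs are maintained stably at low copy number, and it would have to affect these 5 kb of roughly 140 kb while sparing both PCR targets. Finally, many long reads should span the entire gene, leaving little room for misassembly.

The sequence is likely to show one complete allele in its native arrangement, with flanking DNA from the same haplotype. She should go ahead as planned.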